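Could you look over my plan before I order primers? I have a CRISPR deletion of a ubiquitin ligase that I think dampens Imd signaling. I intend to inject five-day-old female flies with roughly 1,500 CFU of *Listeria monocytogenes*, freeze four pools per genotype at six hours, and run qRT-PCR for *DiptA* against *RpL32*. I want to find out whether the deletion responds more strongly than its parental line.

Order *Attacin D* primers too, and make that your main measurement. Under your conditions, Diptericins fail to rise further when Pirk or Pickle is lost, while *Attacin D* does, so *DiptA* could wrongly dismiss your ligase. Run a *pirk* mutant alongside, since results differ between labs, and keep unchallenged pools of every line. Scale all values to the infected parental line. If no transcript is higher in infected *pirk* flies, adjust the dose, time or transcript. If *Attacin D* is higher, use it to score your deletion, whether or not *DiptA* agrees.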